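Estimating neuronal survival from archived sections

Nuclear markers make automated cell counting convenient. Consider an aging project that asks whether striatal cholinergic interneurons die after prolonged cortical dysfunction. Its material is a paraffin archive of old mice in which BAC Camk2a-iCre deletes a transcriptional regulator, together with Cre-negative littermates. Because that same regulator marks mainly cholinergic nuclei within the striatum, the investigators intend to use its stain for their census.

A survival marker must be independent of the deletion, and this one is not. The BAC iCre driver reaches beyond projection neurons to about eight in ten striatal cholinergic interneurons. With an efficiently excised allele, the census could show an 80–90% deficit although every interneuron is alive.

Base survival on choline acetyltransferase (ChAT) instead. Count ChAT cells and regulator-positive nuclei separately, per square millimeter, in matched sections of both genotypes. Then compare the nuclear mutant-to-control ratio with 1 − f × r, the value expected from interneuron deletion alone. Here f is the cholinergic proportion of regulator-positive control cells, and r is the proportion of ChAT cells labeled in a Cre reporter cross. Use 0.8 provisionally for r, but check it in older animals, because the supporting evidence is sparse and comes from young ones.

Fewer nuclei with normal ChAT density indicate deletion in surviving neurons. Fewer ChAT cells suggest death or marker downregulation. Even then, the cortex cannot be assumed responsible, since the interneurons have lost the gene themselves.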